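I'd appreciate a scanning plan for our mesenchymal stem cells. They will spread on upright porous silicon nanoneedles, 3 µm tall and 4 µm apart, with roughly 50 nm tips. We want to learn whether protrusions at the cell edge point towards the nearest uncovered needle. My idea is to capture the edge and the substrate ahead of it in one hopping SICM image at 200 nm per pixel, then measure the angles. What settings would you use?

The key setting is the approach angle. Your uncovered needles are exactly the kind that can vanish under a vertical pipette at 200 nm pixels. You could get a convincing cell outline, even some covered needles, and apparently empty ground where the targets stand.

1. Lower the pipette and its hopping axis to about 33° from the substrate to bring those needles into view.
2. Budget hops greater than height/sin 33°. That means over 5.5 µm for the needles, and more wherever the cell is taller.
3. Pick edges that face the pipette. Shadows run about height/tan 33°, here 4.6 µm, so they can reach the next row's lower shafts. Exclude hidden stretches of edge.
4. Apply slope correction, then rotation, before measuring angles, because the needles initially look like steps. Check the processed positions against your known 4 µm spacing.

If an earlier vertical image looks empty ahead of a cell, examine a fresh area at the tilt before calling it needle-free. For your analysis, take both protrusion directions and needle positions from the same processed, tilted scan.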